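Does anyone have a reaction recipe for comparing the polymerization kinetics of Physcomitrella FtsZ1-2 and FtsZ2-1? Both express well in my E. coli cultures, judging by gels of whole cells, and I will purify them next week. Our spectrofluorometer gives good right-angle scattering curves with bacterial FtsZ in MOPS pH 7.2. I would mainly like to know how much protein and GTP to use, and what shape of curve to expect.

Light scattering reports aggregates as well as filaments, and these two proteins aggregate at the neutral pH that suits bacterial or Arabidopsis FtsZ. Your buffer therefore matters most, and a stroma-like one is no safer a starting point.

Use **37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol**, made up with KOH because sodium reduces activity. Protect the proteins earlier too, by breaking the cells and purifying in 25–50 mM glycine pH 9.5, 50–150 mM KCl, 1 mM MgCl₂ and 5% glycerol. Have 0.5 mM GDP present during tag removal.

Take a baseline at 350 nm with 7.5 µM protein at 25 °C, then mix in 5 mM GTP. Each curve should pause before climbing, with no decline over ten minutes and a larger signal from FtsZ2-1. Trying to shorten the pause with acid or extra potassium brings the protein out of solution.

Experience with this recipe is still narrow, so check on stained grids that filaments need GTP, and report your kinetics as specific to pH 10.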